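A biochemist naturally assumes that an antibody to the enzyme PTEN sees it whether or not it is oxidized. After treatment with S-nitrosocysteine, however, one common antibody barely detects the oxidized protein, probably because its binding site is hidden. Oxidation is underestimated, since the altered molecules drop out of view.

Some RNA sequencing methods likewise capture only ends bearing a single phosphate. In a Bacillus mutant, cuts that leave another kind of end appear only after the cell trims them, and so are mapped to the wrong place. In each case, the detector's entry requirement shapes the finding.

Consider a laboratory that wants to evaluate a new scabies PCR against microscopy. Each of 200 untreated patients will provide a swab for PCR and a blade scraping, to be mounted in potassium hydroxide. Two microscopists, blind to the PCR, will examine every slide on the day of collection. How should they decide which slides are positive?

The rule they choose will be a detector, and its target comes in several physical states. A rule fitted to the pristine state silently rejects the processed ones. With the customary list of mites, eggs and fecal pellets, blade-cut mites and hatched shells can vanish as oxidized PTEN does. As with the RNA ends, a wrong label follows: a correct PCR result is called a false positive, and the new test looks less specific than it is.

Fragments are often present when intact mites and eggs are not, so define them before the first slide is read. Score five categories at 100×: mites with mouthparts and most of the body, eggs with complete shells, piles of pellets, mite fragments and eggshell fragments. The last two cover legs, mouthparts and body pieces, and split shells, halves, slivers and scraps. Require both readers to agree when pellets are the only evidence. Accept any category as positive, then repeat the analysis without slides resting solely on slivers or scraps, which resemble artefacts.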